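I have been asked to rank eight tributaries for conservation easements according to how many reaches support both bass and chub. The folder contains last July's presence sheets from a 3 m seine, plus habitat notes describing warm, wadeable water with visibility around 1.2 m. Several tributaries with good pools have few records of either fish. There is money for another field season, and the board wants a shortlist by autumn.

Each blank on these sheets arose because fish were either absent or missed, so my ranking could discard occupied tributaries. Snorkeling often detects such fish two or three times as readily. Our modest visibility doesn't rescue the seine, which also suffers in haze and, unlike snorkeling, gains nothing from depth.

Before ranking, I'll snorkel every reach twice, working upstream at about 2 m per minute. The evidence is narrow, so I'll follow with the seine at some reaches. Then I'll rank using modeled occupancy, allowing detection to differ by species, method, clarity and depth.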